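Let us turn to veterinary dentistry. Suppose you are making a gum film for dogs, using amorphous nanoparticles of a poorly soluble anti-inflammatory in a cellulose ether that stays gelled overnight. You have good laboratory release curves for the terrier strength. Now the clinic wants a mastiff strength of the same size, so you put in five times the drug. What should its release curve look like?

Such curves arise in two stages: particles dissolve inside the gel, and dissolved drug escapes. Crowd in more particles and drug can accumulate until it precipitates. Your mastiff could get fewer milligrams than your terrier. That explanation is inferred from limited evidence, so test both strengths together, in enough medium to dissolve everything, and compare mass released per area. If it falls, move first to a matrix that disintegrates sooner, such as hydroxypropyl starch. A new plasticizer, or an additive that improved the weaker film, is unlikely to save it.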